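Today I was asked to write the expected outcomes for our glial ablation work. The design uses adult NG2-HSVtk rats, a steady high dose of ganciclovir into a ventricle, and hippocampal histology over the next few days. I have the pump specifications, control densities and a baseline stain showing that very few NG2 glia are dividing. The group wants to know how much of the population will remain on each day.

My instinct is to predict modest loss, since the drug mostly kills dividing cells. But these cells replace missing neighbors by dividing, so every death should create new targets while the pump runs. That apparently happens fast enough to expose practically all of them within two days. I should predict near-total ablation without averaging it against my first guess.

I'll confirm the daily micrograms as mg/ml × μl/h × 24. For 240 μg, I'll multiply control density by about 0.15 for day one, flagging that as variable, and by under 0.01 for day two. Anyone wanting to watch the decline must sample within the first day. Lowering the dose may only postpone the same endpoint.

I'll limit the forecast to tissue near the ventricle during infusion, and warn of inflammation and neuronal loss. Because labs have not all found the same thing, I want a pilot with NG2/Olig2 double-positive counts for each hemisphere. I'll include BrdU to test recruitment, drug-treated wild types for specificity, and Olig2-only counts to catch marker loss.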